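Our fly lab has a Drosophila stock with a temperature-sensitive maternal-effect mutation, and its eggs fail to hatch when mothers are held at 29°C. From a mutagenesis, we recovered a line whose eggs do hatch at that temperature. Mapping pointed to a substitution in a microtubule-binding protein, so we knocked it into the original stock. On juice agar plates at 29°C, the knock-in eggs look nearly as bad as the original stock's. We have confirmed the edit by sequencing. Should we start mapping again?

Before remapping, find out whether the knock-in rescues at slightly lower temperatures. You selected the recovered line with all its mutations present, and some may assist your substitution. Without their help, eggs could have better function and still die at 29°C. A hatch count cannot distinguish that from no improvement.

1. Begin building the controls. Restore the original residue in the recovered line, and put the substitution into wild-type flies to see whether it does harm.
2. Locate the original stock's limit. Test it at 29, 28.5 and 28°C, continuing in half degrees until some eggs hatch. Take the most care here, since this is where a small gain should produce extra larvae. There is too little evidence to predict the offset for your allele.
3. Write down your test temperatures before counting more edited eggs. Include that limit, 29°C and each half degree between, and present them all.
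4. Collect from the original stock, recovered line and all edited stocks together at each temperature. Match maternal age, time at temperature and collection length. Measure temperature at the agar, because a half-degree incubator error could conceal the effect.
5. Collect from mated females individually, and divide each one's hatched eggs by her total eggs. Compare genotypes within a temperature.
6. If the substitution reduces hatching in wild type, multiply that strain's hatch fraction by the original stock's. The product is what you would expect from the knock-in without any interaction.

If the knock-in rescues only below 29°C, it is a partial suppressor, and the recovered line's advantage probably comes from its background. Confirm this with a separately derived knock-in and, if you can, inspect the early embryonic divisions. If restoring the residue removes rescue, the recovered line depends on your substitution. Discard the candidate only if that line is unaffected and the knock-in fails even at the original stock's limit.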